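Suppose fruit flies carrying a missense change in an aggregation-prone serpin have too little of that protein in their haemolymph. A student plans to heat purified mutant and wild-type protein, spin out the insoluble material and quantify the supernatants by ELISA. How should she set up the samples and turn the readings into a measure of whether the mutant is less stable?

Soluble antigen, A, equals the starting amount multiplied by the fraction surviving heating. Dividing by a matched cold sample cancels the starting amount. For temperature T and medium m:

S(T, m) = A(T, m) / A(4 °C, m).

The mutant's deficit is then:

D(T, m) = S(wild type, T, m) − S(mutant, T, m).

Nothing cancels m, because the medium can affect the two proteins differently. Thus D = 0 in buffer describes buffer alone. For a yeast-expressed human serpin variant with an extra cysteine, D is about zero in buffer but positive in 30% Ficoll, whether through crowding or Ficoll's chemistry. The fly protein's value cannot be deduced from this, but its scarcity in haemolymph warrants measuring both.

She should use 250 μg/ml protein in phosphate-buffered saline with 0.1% polyethylene glycol, with and without 30% Ficoll, heating for two hours per temperature and spinning at 10,000 × g for 20 minutes. Ficoll slows pelleting, which can inflate S, so she should try equalising it before spinning.

If D exceeds replicate scatter only in Ficoll, she should confirm by native PAGE and retain both media.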